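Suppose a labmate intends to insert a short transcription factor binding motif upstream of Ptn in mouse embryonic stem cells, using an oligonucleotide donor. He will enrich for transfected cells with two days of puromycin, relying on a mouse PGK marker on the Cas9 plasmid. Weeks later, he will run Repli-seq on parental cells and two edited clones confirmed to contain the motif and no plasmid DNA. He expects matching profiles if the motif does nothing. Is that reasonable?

His expectation is sound. Mouse PGK can advance this late domain when a marker cassette is integrated and left there, and its effect can then be mistaken for that of a neighboring element. His marker serves only for brief selection and is absent from the clones he will measure.

He therefore needs neither a different promoter nor a cassette-only line. He should go ahead, compare log2(early/late) with parental cells, and treat a local shift beyond replicate variation in both clones as an effect of the edit.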